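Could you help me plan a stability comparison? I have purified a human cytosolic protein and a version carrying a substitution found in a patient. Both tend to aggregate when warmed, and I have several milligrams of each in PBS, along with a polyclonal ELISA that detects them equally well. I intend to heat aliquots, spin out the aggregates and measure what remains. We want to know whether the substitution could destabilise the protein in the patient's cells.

Make one major change: heat both proteins in 30% Ficoll as well as in buffer. Cytosol holds hundreds of grams of macromolecules per litre, which favours self-association and alters folding pathways. A variant can track wild type in PBS yet be clearly less stable when crowded, so your design risks a false negative.

1. Bring each protein to 1 mg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol. Make 40% (w/v) Ficoll 70 in that buffer.
2. With a positive-displacement pipette, add three volumes of Ficoll stock or buffer to one of protein. You now have four combinations, all at 250 μg/ml.
3. Heat them together for two hours, at least in triplicate, leaving matched controls at 4°C. Survey 37–70°C first, then use 2°C steps around each transition.
4. Chill, spin at 10,000 × g for 20 minutes, and run your ELISA on the supernatants.
5. Express each reading as a percentage of the cold control for that protein and medium, and fit the midpoint, T50.
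6. Calculate ΔT50 = T50(variant) − T50(wild type) in each medium. Report both values and ΔT50(Ficoll) − ΔT50(buffer), with confidence intervals. A negative difference means the variant suffers selectively in Ficoll.

Ficoll slows pelleting and may disturb the ELISA, so confirm the result by diluting cooled samples to the same low Ficoll concentration before spinning, with matching standards. Use native PAGE to look for soluble oligomers, which can mask epitopes. If the substitution adds a cysteine, compare reducing and non-reducing gels. Measure activity at 37°C too.

Evidence for hidden defects is thin, so I cannot predict whether you will see a shift or how large it might be. Titrate Ficoll and compare dextran and sucrose before crediting crowding itself. Your conclusion will concern irreversible change in folded protein, leaving equilibrium stability and folding in cells untested.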